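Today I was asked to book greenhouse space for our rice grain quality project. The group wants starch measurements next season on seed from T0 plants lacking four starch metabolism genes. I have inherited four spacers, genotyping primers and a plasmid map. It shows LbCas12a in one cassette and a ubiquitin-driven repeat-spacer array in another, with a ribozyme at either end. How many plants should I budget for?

My number depends on f, the fraction biallelic at every gene, and this layout probably makes that a minority, although Cas12a processes arrays. I should rebuild first, keeping the separate Pol II cassette and making each guide a hammerhead-crRNA-HDV unit. It takes both features to approach complete biallelic editing in rice. Since labs report mixed outcomes, I will measure f for both builds, using the same spacers and at least 30 lines apiece. Then I can book at least ln(0.05)/ln(1-f) plants for a 95% chance of one full knockout.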